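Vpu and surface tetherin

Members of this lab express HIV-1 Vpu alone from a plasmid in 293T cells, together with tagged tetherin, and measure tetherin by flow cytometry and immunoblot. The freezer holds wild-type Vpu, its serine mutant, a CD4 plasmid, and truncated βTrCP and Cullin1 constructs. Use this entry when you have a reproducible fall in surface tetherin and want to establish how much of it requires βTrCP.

Base the conclusion on steps 3 to 5. F-box-deleted βTrCP can rescue one substrate while failing, at every tested dose, to rescue another that needs the ligase. The evidence for this is narrow, but it means that failed rescue cannot exclude βTrCP.

1. For each line and treatment, divide the signal without Vpu by the signal with Vpu. A value of one means no activity. Matched baselines matter because the dominant negative can shift the readout by itself.

2. Try MLN4924 and dominant-negative Cullin1, because rescue by both points to an SCF ligase.

3. Disrupt βTrCP1 and βTrCP2 together by CRISPR, since they overlap and knockdown may leave enough to function. Sequence all alleles and subclone mixed PCR products, as these cells can have three or more copies and antibodies may mislead. Losing βTrCP2 can slow growth. If early cuts give no clones, target the WD40 repeats and allow for residual activity.

4. Make a separate stable add-back of each paralog to rule out clonal and off-target effects. Always include βTrCP2, on which Vpu mainly relies to degrade CD4 and tetherin, and do not assume that βTrCP1 will substitute. A requirement appears as a ratio that approaches one in the knockout and then recovers, sometimes beyond the parental value.

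5. Run wild-type and serine-mutant Vpu in all lines. A difference caused by βTrCP should vanish on knockout and reappear on add-back. The mutant can also lose AP-1/AP-2 binding, and the cause of its weak tetherin antagonism is disputed, so if a gap remains, test whether direct clathrin linkage closes it. Activity retained by both suggests a ligase-independent route.

6. Include CD4 and a Vpu-insensitive protein as controls. Titrate tetherin, because abundance affects apparent dependence. Read both surface and total protein, because protein saved from degradation may stay inside the cell.

Pursue other ligases if downregulation continues in a verified knockout where CD4 is rescued. Even a clear requirement does not demonstrate direct ubiquitination.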